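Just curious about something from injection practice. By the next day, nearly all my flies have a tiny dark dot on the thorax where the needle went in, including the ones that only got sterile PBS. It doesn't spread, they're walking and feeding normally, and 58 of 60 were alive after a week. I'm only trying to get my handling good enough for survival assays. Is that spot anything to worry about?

No, that spot is a normal melanized scab. Piercing the cuticle activates phenoloxidase, which deposits melanin at the wound whether or not bacteria are present, so you should see it with sterile PBS too. It usually stays for life. With 58 of 60 alive after a week, your handling is already good enough for survival assays.

Keep using the same injection site, volume and needle size, and keep time on CO2 short and similar between groups. Include a PBS group in every experiment, and note deaths in the first few hours separately, since those usually reflect injury. Laying the vials on their sides until the flies wake up stops them getting stuck in the food.

I'd only look again at your technique if the marks became large or started spreading, or if the PBS controls began losing more than about 10% in a week. A fresh needle and fresh sterile PBS would be the first things to try. Otherwise, go ahead with your first infection.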